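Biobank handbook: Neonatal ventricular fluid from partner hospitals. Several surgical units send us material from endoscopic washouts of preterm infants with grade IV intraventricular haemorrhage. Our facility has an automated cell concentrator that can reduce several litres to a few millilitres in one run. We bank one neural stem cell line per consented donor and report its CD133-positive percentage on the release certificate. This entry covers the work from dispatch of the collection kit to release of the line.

1. Supply each hospital with a 50 mL syringe labelled "before irrigation". Ask the surgeon to collect bloody cerebrospinal fluid from the outflow channel, using barely any suction, before Ringer's solution is run. This timing has a large effect on the line, since cultures from later washes typically have less than half the CD133-positive proportion.
2. On receipt, confirm when the syringe was drawn. Colour is no guide, because early washes are bloody too.
3. Reserve that syringe for the banked line, and never add it to a concentrator run with the washes. The machine removes liquid but does not make the washes a better source, and combining the two would probably lower purity. Any concentrated lavage takes a separate flask and identifier.
4. Spin the syringe contents at 370 × g for 10 minutes on arrival. Log the transit time, because transport limits have not been defined.
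5. Suspend the cells in DMEM/F12 plus N2, B27, nonessential amino acids and antibiotics. Add 20 ng/mL EGF, 20 ng/mL FGF2, 10 ng/mL LIF and 2 µg/mL heparin to support self-renewal. Erythrocytes can stay, as they do not prevent growth.
6. Seed onto poly-L-ornithine/laminin or Matrigel at a range of densities, since the best one is unknown. Exchange the medium after 24–48 hours, when small clusters should be visible.
7. Subculture at 12,000 cells/cm², scheduling around a doubling time of about four days.
8. Certify at passage 3 so that lines are comparable. A typical line is around 60% CD133-positive, though donors differ greatly. It should be CD45-negative and largely positive for SOX2, nestin and NKX2.1.
9. Offer magnetic CD133 sorting when users need purer cells, because further passaging changes the proportion little.

The preference for the earliest fluid has not been confirmed across hospitals and concerns purity rather than cell number. When a unit joins, check its syringe and lavage cultures from the same donors at equal passage.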